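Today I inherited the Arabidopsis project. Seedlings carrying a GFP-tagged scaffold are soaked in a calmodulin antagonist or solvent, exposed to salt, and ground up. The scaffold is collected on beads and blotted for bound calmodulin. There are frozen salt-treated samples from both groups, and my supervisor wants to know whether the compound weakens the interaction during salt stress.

The freezer lacks the samples I need most, which are unstressed seedlings. Salt might itself dislodge calmodulin, and an antagonist that stopped this would raise recovery. Mammalian KSR1 offers a precedent: it quickly sheds calmodulin after EGF, unless CGS9343B is present, although that drug does not alter binding at rest. That evidence is limited to overexpressing fibroblasts, so I must test the idea in plants.

After checking whether my buffer needs calcium, I will harvest drug-free seedlings after 0, 1, 5 and 10 minutes of salt, extending the series if binding is still changing. Extraction will not necessarily reset what happened in the tissue.

At the plateau, I will compare solvent and antagonist, with and without salt, in three independent batches. I will divide calmodulin by captured scaffold, set unstressed solvent to 1, and subtract unstressed from stressed within each treatment. A value near −1 for solvent and 0 for antagonist, with matching baselines, would indicate prevented release. I will then confirm that treated seedlings are healthy and still sense salt.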